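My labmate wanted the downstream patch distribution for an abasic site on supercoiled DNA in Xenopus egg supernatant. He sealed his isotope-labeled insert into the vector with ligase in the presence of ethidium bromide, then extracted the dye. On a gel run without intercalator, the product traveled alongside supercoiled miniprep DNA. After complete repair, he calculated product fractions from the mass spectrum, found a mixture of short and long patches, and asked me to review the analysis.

Distributions like his come from counting the labels that repair removes from a closed plasmid. They can understate long patches in egg extract when ordinary ligation has left that plasmid relaxed. His circles, however, were sealed while ethidium held them unwound, so removing the dye made them negatively supercoiled, as his gel confirms. He needs no gyrase step. Dividing each product's peak height by the sum for all repair products is the right analysis. I told him to report the distribution as calculated, stating the topology, sequence and extract concentration.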